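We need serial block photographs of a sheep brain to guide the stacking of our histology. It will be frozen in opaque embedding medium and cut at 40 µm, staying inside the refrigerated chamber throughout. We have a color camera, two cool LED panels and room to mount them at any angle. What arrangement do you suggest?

Thawing under the lamps is a common concern, but cool LEDs and a refrigerated chamber should prevent it.

Photographing a cut face raises the question of whether light also returns from things lying behind it. For that to spoil the outline, the surrounding material has to let you see in. Paraffin does, which drives people to Brewster's angle. There the reflection probably overwhelms the tissue signal, leaving mostly knife marks, so they edge the light a few degrees away to regain contrast without revealing deeper anatomy.

Your medium is opaque and already hides the tissue buried in it. You therefore have no need to isolate a surface reflection, or to tune an offset from it. Use the ordinary arrangement: mount the camera square to the face, light it evenly with a panel on each side, fix focus and exposure, and photograph at the same stop after each cut.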